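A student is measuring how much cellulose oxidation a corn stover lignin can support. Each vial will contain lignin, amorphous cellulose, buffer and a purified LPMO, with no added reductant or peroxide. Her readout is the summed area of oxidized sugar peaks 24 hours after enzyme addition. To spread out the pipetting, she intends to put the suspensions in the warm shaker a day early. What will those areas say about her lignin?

Peak area reflects oxidation, oxidation needs electrons, and those apparently travel on soluble phenolics that solid lignin replenishes poorly. The area therefore describes the mixture as the enzyme finds it. A warm day beforehand might seem to stockpile phenolics, yet it can lower yield with nothing discarded, for unresolved reasons. Her schedule thus risks underrating the lignin.

It follows that she should keep it dry, then add lignin, cellulose, buffer and enzyme together. Because evidence is sparse and differs among laboratories, she should check any hold against fresh replicates given equal time with enzyme.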